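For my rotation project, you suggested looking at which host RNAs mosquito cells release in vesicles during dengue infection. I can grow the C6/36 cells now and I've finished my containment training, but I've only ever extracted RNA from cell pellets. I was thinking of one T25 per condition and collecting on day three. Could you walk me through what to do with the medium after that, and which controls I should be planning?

I'd use the T25s for a qPCR pilot, then plan on one or two T75s per condition and three independent experiments for sequencing. Day three is reasonable if viability stays above 90%. Rinse the cells and switch to vesicle-depleted serum for the last 24 to 48 hours.

Spin the medium at 300 g for 10 minutes and 2,000 g for 20 minutes, then filter at 0.22 µm. Add precipitation reagent, leave it overnight at 4°C and spin as directed. Mark the tube's outer side, as the pellet may be invisible. Lyse in TRIzol, add a spike-in, and extract with glycogen or a column that retains small RNA, finishing in 15 µL. Stay in containment until your lab's validated inactivation is complete. Expect too little RNA for NanoDrop, so use qPCR or a Bioanalyzer Pico chip.

Dengue virions will co-precipitate, so measure viral RNA and call this a vesicle-enriched fraction. Size exclusion removes more protein but won't reliably remove virus. Heat can open virions to RNase while vesicles shield their cargo, so pilot this before precipitation, mocks included: add RNase A to 1 U/mL, hold at 56°C for 1 hour, spin at 3,000 g for 15 minutes at 4°C and keep the supernatant. High dengue titres may not clear and mosquito vesicles may not survive, so compare untreated, heated and heated plus RNase pellets for plaques, viral RNA and a few host RNAs.

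Include identically handled mock cultures, cell-free medium, an extraction blank and matching cell pellets with cell counts. RNase with and without detergent will show whether the RNA is enclosed. Check particles by tracking analysis or electron microscopy, since human marker antibodies may not cross-react. C6/36 cells also have defective Dicer-2, so confirm small RNA findings in Aag2 cells.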